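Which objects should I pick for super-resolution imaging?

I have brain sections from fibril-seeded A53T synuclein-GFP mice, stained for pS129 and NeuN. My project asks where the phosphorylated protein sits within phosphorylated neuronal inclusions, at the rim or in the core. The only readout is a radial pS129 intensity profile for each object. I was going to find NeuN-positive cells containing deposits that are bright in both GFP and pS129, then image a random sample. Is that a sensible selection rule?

Yes, select the double-positive deposits as you propose. Set your GFP thresholds on unseeded transgenic tissue so that diffuse somatic signal and presynaptic puncta do not qualify, accept flame-shaped as well as compact objects, and sample at random from those with pS129 above background. Summarize the profiles per mouse.

Requiring both signals causes trouble when someone wants to count all inclusions or estimate how many of their host cells are dying. In this line, a small subset has no pS129 staining and often accompanies pyknotic nuclei, so excluding it makes death look rarer than it is. For that question, one would identify inclusions from GFP morphology and read pS129 afterwards, separating out the long-lived astrocytic hosts.

Your question concerns the distribution of pS129 inside inclusions that have it. An unstained deposit lies outside that population and has no profile to contribute, and you are calculating no death rate for its exclusion to distort. NeuN already restricts the sample to the cells you care about. Go ahead, and describe the results as applying to pS129-positive neuronal inclusions.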